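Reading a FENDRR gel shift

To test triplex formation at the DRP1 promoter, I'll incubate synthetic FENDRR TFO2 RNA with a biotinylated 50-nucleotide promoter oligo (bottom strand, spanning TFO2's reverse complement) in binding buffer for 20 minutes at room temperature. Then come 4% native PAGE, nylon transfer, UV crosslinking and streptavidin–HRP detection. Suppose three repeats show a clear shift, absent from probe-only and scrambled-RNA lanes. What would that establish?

It would establish that TFO2 binds the oligo in a sequence-dependent way, almost certainly as an ordinary RNA–DNA hybrid. It would not establish a triplex.

A triplex forms when a third strand lies in the major groove of an existing duplex, held by Hoogsteen or reverse Hoogsteen bonds. Your probe is a single strand containing TFO2's reverse complement, so the two can simply anneal by Watson–Crick pairing. That hybrid will run more slowly than free probe, and scrambled RNA will not form it. You would therefore get this pattern in all three repeats even if TFO2 could not bind the double-stranded promoter at all.

To test for a triplex, anneal the labelled strand to its top strand, purify the duplex away from leftover single strands, and then add RNA. Treat a parallel reaction with RNase H, which degrades RNA in a hybrid but spares it in a triplex, using your present mixture as the digestion control. A sequence-specific shift of the duplex that survives RNase H would support triplex formation in vitro.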